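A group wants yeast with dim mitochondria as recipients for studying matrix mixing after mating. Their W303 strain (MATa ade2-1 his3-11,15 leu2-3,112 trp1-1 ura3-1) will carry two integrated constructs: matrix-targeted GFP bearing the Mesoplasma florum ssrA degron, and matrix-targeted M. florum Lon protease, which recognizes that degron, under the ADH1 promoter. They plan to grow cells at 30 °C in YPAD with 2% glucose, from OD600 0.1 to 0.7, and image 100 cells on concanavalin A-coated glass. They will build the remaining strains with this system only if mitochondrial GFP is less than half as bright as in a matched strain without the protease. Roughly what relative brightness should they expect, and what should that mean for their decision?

The brightness ratio depends on how much removal the protease adds to what already happens. In rich glucose medium these cells should double about every ninety minutes, continually making GFP and diluting it. To halve the signal, Lon must destroy GFP at least as fast as growth and native turnover together remove it.

Recognition of the degron does not guarantee that rate. A bacterial protease has to be imported, assemble in the matrix and unfold a very stable substrate using ATP. The ADH1 promoter is active in glucose, so transcription is not my main worry. Native Pim1 might attack the tag, but it is present in both strains and would only narrow their difference. Brief attachment to concanavalin A should affect neither much.

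The medium deserves more thought. Glucose represses respiratory development, although matrix import continues. The extra adenine in YPAD prevents the fluorescent red pigment of ade2 cells, which helps imaging. But this strain cannot make its own purines, so the supplement also sets its metabolic state. Between OD600 0.1 and 0.7, fewer than three doublings, adenine should never run short, and synthesis and dilution should remain at full speed.

That is an unfavourable setting for a slow protease. If Lon alone gave GFP a half-life of eight hours, for example, brightness would settle near 85 percent of the control. Once adenine ran low, growth and new synthesis would slow, letting the same protease eat into the pool while the control retained its GFP. A failed test in YPAD could therefore reject a system capable of producing dim recipients.

I expect little dimming, roughly 80 to 100 percent of control brightness, which would miss their cutoff. They should base the decision instead on the same two strains after several hours in adenine-limited medium, measuring mitochondrial signal away from the autofluorescent vacuole and confirming that those cells still mate. I am moderately confident of the weak effect in YPAD, and less sure that limitation will bring it below half.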